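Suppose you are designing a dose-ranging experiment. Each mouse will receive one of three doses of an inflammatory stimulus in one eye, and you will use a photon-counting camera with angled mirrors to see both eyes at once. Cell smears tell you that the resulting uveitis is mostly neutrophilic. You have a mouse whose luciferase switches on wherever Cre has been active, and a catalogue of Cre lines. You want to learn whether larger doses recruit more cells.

Most of you would order S100A8-Cre, because the catalogue says neutrophils. I would order LysM-Cre. Remember that those mirrors show you a face, with skin and eyelids that can emit light too. An S100A8 mouse can have an inflamed eye that glows in a dish yet fails to stand out in the living head. Skin background is one possible explanation. Your dose curve could look flat while recruitment climbs.

LysM includes other myeloid cells, so you will need cytometry for the neutrophil share, but it is the better bet for contrast.

How do you measure contrast? Cover the ears and snout, wait ten minutes after luciferin, and average three or four exposures. Take the injected eye's flux, subtract the other eye's, and divide by the flux from the fur atop the head. Do that afresh each session, since yesterday's background may be quite different.

The evidence behind my choice is slim. Check in a few live animals that this number beats baseline and sham and moves with cytometry. Even then, treat it as a relative signal.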